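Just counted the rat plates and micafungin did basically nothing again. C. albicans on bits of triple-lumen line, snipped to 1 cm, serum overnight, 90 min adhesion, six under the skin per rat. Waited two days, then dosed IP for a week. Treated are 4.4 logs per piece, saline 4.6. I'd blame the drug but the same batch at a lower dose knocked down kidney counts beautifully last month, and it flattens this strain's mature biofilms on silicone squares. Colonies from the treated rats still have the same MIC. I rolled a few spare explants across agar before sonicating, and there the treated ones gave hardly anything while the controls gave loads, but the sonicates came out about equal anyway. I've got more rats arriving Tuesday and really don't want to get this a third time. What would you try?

I'd open up the lumens. Rolling samples the outside, while sonication also recovers what's inside, so your spares suggest micafungin cleared the outer surface and missed a larger internal population. Those narrow channels have no flow and can plug with host tissue and immune cells, and the drug is highly protein-bound. Drug carryover could also suppress the roll plates, so rinse pieces first.

Before Tuesday, split some pieces lengthwise, making sure all three lumens are exposed, and colonize them alongside intact ones. Treat them with micafungin in serum and compare counts. Killing only in split pieces supports poor access, though killing in both wouldn't exclude plugging in vivo.

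Splitting may not rescue micafungin, so give each rat three intact and three split pieces in separate pockets, keeping your dose and timing unchanged. Lay the split ones open side down against the underlying tissue, and check that none has flipped before closing. Harvest a few rats at day two for a baseline and to confirm split pieces stay colonized. At the end, note orientation and plugging, then flush the intact lumens and plate that separately from the sonicate. Compare each format with its own saline control, using the rat as the unit.

If split pieces fail too, suspect low exposure under the skin or greater tolerance in vivo, since kidney efficacy rules out neither. If numbers allow, include a higher-dose arm or one starting right after implantation. If your real question is luminal infection, move to a jugular catheter model with lock therapy.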